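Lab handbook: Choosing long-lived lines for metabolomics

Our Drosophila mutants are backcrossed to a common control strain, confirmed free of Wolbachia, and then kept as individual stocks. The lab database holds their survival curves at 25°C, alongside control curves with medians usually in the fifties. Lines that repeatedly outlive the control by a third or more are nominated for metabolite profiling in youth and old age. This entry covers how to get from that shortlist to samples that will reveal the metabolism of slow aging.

First establish that the control is healthy. Nora virus is common, often symptomless, and can persist through backcrossing and repeated cohorts. A control that loses a fraction f of its lifespan gives unaffected mutants an apparent gain of f/(1−f). Losing a quarter is enough to meet our cutoff, and we would then be profiling infection.

Allow at least two generations for preparation.

1. Question the baseline. Healthy wild types can reach medians of 70–90 days, depending on diet, sex, and background, so ours needs investigating. Bloating before death is another warning, though nonspecific.
2. Test every stock, including the control, by RT-qPCR for Nora and ideally Drosophila A, C, and sigma viruses. Use flies at least three weeks old, since titres rise with age. Include a positive control and a host reference gene so that negatives are meaningful.
3. If any stock is positive, treat all of them to keep handling equal. Soak embryos in 3% bleach for three minutes, then rinse twice in distilled water for one minute each. Agents inside the egg, including sigma, will survive.
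4. Restore bacteria from fresh food or cultured commensals. Never use feces or spent food from untested flies, even controls, because this can reinfect the whole collection.
5. Retest descendants before collection and aged flies from each cohort. Handle clean stocks separately, since routine flipping appears to spread the virus.
6. Repeat the lifespans in at least three independent cohorts, with a second wild type as a benchmark. Compare cohort medians by ANOVA with multiple-comparison correction, because per-fly tests can confuse vial and genotype effects.
7. Drop lines that the cleaned control catches up with. Confirm the rest by rescue or an independent allele, then profile them.

Evidence on the size of Nora's effect is limited and correlational. Bleach removes other microbes too, so record any recovery as the loss of a removable agent of unproven identity.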